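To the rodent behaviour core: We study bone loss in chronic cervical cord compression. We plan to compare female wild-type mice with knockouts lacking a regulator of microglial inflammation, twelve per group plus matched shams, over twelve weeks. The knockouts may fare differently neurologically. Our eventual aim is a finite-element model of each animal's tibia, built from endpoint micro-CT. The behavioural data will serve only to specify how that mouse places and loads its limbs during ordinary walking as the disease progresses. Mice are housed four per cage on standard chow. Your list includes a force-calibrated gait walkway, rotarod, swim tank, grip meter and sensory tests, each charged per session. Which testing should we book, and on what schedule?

The behavioural data have one job, which is to supply loading conditions for each mouse's tibial model. That requires limb forces, paw placement and stance timing during ordinary walking. The force-calibrated walkway measures these, although converting them into tibial loads will still require assumptions about joint posture and muscle forces.

The knockouts may differ neurologically, which makes a broader battery tempting. However, rotarod measures forced balance, swimming removes weight bearing, and grip testing measures a maximal pull. Sensory loss could alter stepping, but its mechanical consequence would appear on the walkway. None of these other tests supplies an input that the model needs.

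The schedule is less obvious. A single endpoint session would match the micro-CT, but bone responds over weeks, so the final scan reflects earlier loading. Two mice with the same final gait could have declined at different times, or one could have worsened and then compensated. Monthly sessions might miss that distinction. At the other extreme, testing several times a week would add cost and handling while resolving changes faster than bone structure can follow. Fortnightly measurements should capture most of the useful history in a chronic compression model.

Four mice per cage and standard chow are shared conditions and give no reason for extra testing. Brief walkway crossings are also unlikely to provide enough exercise to protect bone. Walking speed is a more credible source of confusion, because slower mice produce different forces and stance times. Forcing a common speed would erase part of the ordinary behaviour being modelled, so the mice should choose their pace. Weight change similarly alters the actual load.

I would book only the force-calibrated walkway, for all compressed and sham animals, at a presurgical baseline and at weeks two, four, six, eight, ten and twelve, with the last session just before tissue collection. Habituate the mice before baseline, and record body weight and speed alongside several uninterrupted crossings at each visit, keeping each limb's data separate. I am confident that the other tests are unnecessary for this purpose, and reasonably sure that seven sessions will follow the progression closely enough.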